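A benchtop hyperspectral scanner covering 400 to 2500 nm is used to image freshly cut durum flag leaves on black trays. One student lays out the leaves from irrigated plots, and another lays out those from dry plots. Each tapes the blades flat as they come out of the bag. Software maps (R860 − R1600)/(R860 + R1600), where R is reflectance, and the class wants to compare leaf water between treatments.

**What besides water could separate the trays?**

The students may have exposed different faces. Undersides reflect more at 860 nm and less at 1600 nm, raising the index.

**Are undersides therefore wetter?**

That does not follow. The strong water bands point to the upper face, so structure or composition probably explains the contrast.

**What should the class do?**

They should flip and reimage every leaf, test the paired differences, and compare treatments on matching faces. Water thickness fitted with the PROSPECT model should resist this bias, but needs checking on this scanner.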